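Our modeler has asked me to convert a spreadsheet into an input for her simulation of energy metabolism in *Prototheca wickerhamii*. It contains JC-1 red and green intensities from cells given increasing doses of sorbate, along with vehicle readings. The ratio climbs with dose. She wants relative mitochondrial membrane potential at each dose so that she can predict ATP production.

Whatever sign I give her will run through every prediction, so I must settle that before fitting a curve. Simply normalizing these ratios would tell the model that sorbate strengthens the potential. Yet this alga can show a higher ratio under CCCP, which ought to dissipate it. Little is known about why or how often, and the spreadsheet has no uncoupler column.

I will request one session covering vehicle, the sorbate doses and a range of CCCP concentrations, with identical dye loading and unstained counterparts. I will remove background, examine both colors and compute F = (red/green in treated cells)/(red/green in vehicle) per replicate.

Should CCCP drive F distinctly below 1, I will have a tentative direction to verify using another probe with a successful uncoupler control. Even then, F is not a calibrated fold change in voltage.

Should CCCP give about 1 or more, I cannot rescue the input by taking 1/F, since the signal may not follow potential at all. Today she gets a column labeled "fluorescence ratio," with a note that it cannot yet constrain potential or ATP production.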